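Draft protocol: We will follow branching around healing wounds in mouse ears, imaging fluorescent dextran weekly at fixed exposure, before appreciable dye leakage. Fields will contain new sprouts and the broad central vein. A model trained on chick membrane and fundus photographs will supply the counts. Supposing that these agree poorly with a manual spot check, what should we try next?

Comments: Leaked dye would be most people's first suspect, but imaging precedes appreciable leakage. Look instead at the fact that the model acquired its sense of scale elsewhere. Imported standards tilt results toward the work they came from. Gene delivery doses, for instance, are set to reach many cells, so even a seemingly low one produces dozens of brain lesions in newborn mice when only a few are wanted.

Here the model may divide the central vein into vessels of accustomed size, and we would mistake the excess for new growth. This needs testing in ears. In skinfold chamber fluorescence images, the tool can trace a thick vessel as a mesh and mark single junctions repeatedly, giving about ten times the manual count with similar length and a plausible overlay.

1. Mark junctions along the widest vessels and in one sprouting region, with the overlay hidden.
2. Reveal it and inspect the wide vessels first.
3. Tally internal cross-links, duplicate markers, artifacts and misses separately.
4. If false junctions are common or vary between weeks, count manually or retrain.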